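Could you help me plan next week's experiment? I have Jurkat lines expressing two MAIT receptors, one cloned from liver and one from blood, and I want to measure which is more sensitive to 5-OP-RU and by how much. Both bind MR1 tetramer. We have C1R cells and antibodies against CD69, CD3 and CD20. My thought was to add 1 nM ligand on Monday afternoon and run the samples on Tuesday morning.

The most important change is to harvest on Monday, about 4 hours after mixing. By Tuesday, CD69 may have plateaued in both lines, even if one needs some tenfold more ligand early on.

1. Verify that surface CD3 and tetramer binding relative to CD3 are comparable.
2. Run a pilot at 2, 4, 6 and 20 hours, since four is not a proven optimum. Keep it if the stronger line is then above background and still increasing.
3. Treat C1R cells with 0.0001–1 nM 5-OP-RU, because one dose cannot tell you the size of the gap. Combine 50,000 with 100,000 Jurkat cells per well, in triplicate.
4. Add vehicle, receptor-negative and plate-bound anti-CD3 controls, and stop them with the cocultures. Unequal anti-CD3 responses would suggest a difference in general signalling capacity.
5. Stain with your three antibodies and a viability dye. Analyse CD69 intensity and frequency among live, CD20-negative events.
6. At a matched response, calculate the weaker receptor's dose divided by the stronger receptor's dose.

Should the curves overlap, try an earlier harvest or CD3ζ phosphorylation before calling the receptors equal.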